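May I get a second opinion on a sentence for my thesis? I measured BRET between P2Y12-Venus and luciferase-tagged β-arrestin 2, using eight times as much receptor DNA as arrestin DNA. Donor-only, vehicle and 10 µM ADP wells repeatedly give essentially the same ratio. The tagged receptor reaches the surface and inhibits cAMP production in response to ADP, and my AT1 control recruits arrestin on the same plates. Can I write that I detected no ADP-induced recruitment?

Yes, you can. Excess receptor conceals an agonist response when constitutive activity has already recruited the arrestin, as happens with P2Y1. That leaves an elevated baseline and calls for much less receptor DNA. Your vehicle ratio equals the donor-only ratio, so there is no basal signal masking a response and no reason to dilute the receptor on those grounds.

Report ADP minus vehicle with its confidence interval, and show the donor-only, surface expression, cAMP and AT1 controls. Limit the statement to these constructs, cells and assay conditions.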